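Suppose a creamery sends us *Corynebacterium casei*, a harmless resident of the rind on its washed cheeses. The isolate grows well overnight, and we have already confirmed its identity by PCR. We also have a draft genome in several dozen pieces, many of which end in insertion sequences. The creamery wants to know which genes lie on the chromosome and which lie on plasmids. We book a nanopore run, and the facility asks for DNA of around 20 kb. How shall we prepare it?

Many of you will suggest beads. In the related *C. glutamicum*, however, physical lysis can leave pieces of just 2–8 kb, while gentle detergent treatment can leave the cells unopened.

I would try Zymolyase together with detergents. Yes, that is the yeast reagent, and no, these bacteria have no yeast β-1,3-glucan. But remember what is in the bottle. It is a mixture containing protease as well as glucanase, and the protease may help detergents through the envelope. You therefore cannot assume that pure glucanase would do.

Spin down 25 ml of saturated culture at 4,000 × g for 5 minutes. For *C. glutamicum*, that means an overnight culture in LB. Take the pellet up in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. You need no lysozyme or proteinase K.

Now underline the temperatures. First comes 50°C for 30 minutes, which is meant to favor the protease. Then comes 37°C for 3 hours, with occasional gentle mixing. Watch for the liquid to thicken as long DNA escapes. Extract with phenol:chloroform:isoamyl alcohol in the hood and precipitate with isopropanol, always inverting to mix and transferring with wide-bore tips.

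Measure your yield with a fluorometer, and look for roughly 20 kb on a pulsed-field or low-percentage gel. A smear under 10 kb points to breakage or degradation, and a runny lysate with little DNA points to unopened cells. Even good DNA may give much shorter reads.

The evidence for this recipe is confined to one *C. glutamicum* isolate, and the protease explanation is unproven. For our cheese organism, then, we begin with two pilot tubes, one with the enzyme and one without.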